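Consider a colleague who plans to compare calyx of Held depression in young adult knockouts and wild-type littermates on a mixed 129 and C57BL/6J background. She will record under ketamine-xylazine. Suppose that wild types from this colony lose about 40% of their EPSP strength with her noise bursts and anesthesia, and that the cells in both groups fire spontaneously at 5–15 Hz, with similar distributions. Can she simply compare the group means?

Yes, she can. You get into trouble when a background barely depresses, as in fast-firing F1 129S2 × C57BL/6J mice, or when averaging quiet and fast cells together dilutes a genotype difference. But look at her numbers. Her controls depress strongly under these very conditions, and both groups consist of equally quiet cells. She should keep her colony, divide each cell's late-burst EPSP slope by its pre-sound baseline, and compare the genotype means as usual, with cells grouped by animal.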